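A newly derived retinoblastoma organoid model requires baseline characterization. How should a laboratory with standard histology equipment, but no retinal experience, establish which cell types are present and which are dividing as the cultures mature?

Use immunofluorescence on cryosections across a time course, pairing lineage markers with Ki67. Collect around days 45, 90, 120 and 180, taking five organoids per age from each of three differentiations, alongside parental or other RB1-intact controls.

Fix in 4% paraformaldehyde for 30 minutes, cryoprotect overnight in 30% sucrose and cut at 12 µm. Paraffin with citrate retrieval also works if there is no cryostat. Begin with H&E to see layering, rosettes and necrosis, and confirm RB protein loss.

A practical panel is VSX2 for progenitors and later bipolar cells, CRX for photoreceptors, RXRγ and ARR3 for cones, NRL for rods, BRN3A for ganglion cells, AP2α for amacrines, PROX1 for horizontals and some amacrines, and CRALBP with SOX9 for Müller glia. Ganglion cells appear early and normally dwindle, whereas bipolar cells and glia arrive late. Dividing progenitors are expected, but clusters positive for both ARR3 and Ki67 suggest tumor. A two-hour pulse of 10 µM EdU before fixation confirms DNA synthesis.

Tumor cone precursors can express PROX1 and some ganglion markers, such as SNCG, and so pass for dividing neurons. Include CRX in every ganglion and horizontal cell stain, after confirming that it labels the tumor cells. Count only CRX-negative cells as candidate neurons, tally double positives separately, and check any dividing candidates for VSX2, since progenitors can also express PROX1.

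Count three spaced sections per organoid, blinded, reporting each population's abundance and dividing fraction, with differentiation as the replicate. Validate antibodies on known retinal tissue first, and embed control and mutant organoids together so that staining is comparable. An hour reviewing the first slides with an ophthalmic pathologist is well worth arranging.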